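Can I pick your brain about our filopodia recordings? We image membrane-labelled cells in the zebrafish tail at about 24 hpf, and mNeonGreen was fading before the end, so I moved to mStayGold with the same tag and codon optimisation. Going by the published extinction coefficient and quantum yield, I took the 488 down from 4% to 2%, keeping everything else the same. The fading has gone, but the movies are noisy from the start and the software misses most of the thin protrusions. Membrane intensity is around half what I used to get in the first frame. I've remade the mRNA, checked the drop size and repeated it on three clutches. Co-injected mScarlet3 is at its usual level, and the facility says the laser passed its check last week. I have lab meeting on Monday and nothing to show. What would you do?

I'd put the 488 back to 4%. As a membrane label in day-old zebrafish, mStayGold is only about as bright as mNeonGreen at 488, so half the power gives half the signal, just as you're seeing. Published figures describe purified, mature protein, whereas your signal also depends on expression, folding and turnover. What you've gained is photostability, so use it. It should still fade much more slowly than mNeonGreen at 4%.

On one embryo, record short bursts at 2%, 4% and 6%, leaving everything else fixed. If 4% restores your old first-frame intensity, you have your explanation. Choose the lowest power at which the software finds the thin protrusions, even if the cell bodies saturate, then run a full-length movie. Check for blebbing or slowing filopodia, since cells can suffer without the label fading.

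If it's still a little dim, check the detection window. mStayGold emits slightly bluer than mNeonGreen, so collect from about 495 to 550 nm if you can. After that, try 1.5 times the mRNA, as a lot is lost by 24 hpf. Your controls give no reason to remake it again.

For Monday, inject at the next opportunity and include some mNeonGreen siblings. Both proteins at 4%, with first frames, last frames and bleaching curves, would make a good slide. Shorter mNeonGreen movies are your fallback, and the early frames of your old recordings may already give you filopodia counts and lengths.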